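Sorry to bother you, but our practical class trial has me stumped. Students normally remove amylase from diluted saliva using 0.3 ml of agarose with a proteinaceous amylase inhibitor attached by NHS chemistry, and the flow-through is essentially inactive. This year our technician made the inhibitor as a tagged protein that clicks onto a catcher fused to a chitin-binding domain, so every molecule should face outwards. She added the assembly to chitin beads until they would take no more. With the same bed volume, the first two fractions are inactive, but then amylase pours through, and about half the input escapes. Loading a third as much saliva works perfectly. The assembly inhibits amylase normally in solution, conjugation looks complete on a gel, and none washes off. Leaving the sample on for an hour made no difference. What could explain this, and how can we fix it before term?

Your new column is almost certainly running out of accessible inhibitor. Early fractions are clean, a smaller load works and extra time doesn't help, which all point to a capacity of about half your usual load. Capacity per ml is the number of inhibitor molecules multiplied by the amylase each captures, and good orientation only improves the second. There are two possible reasons for the shortfall, the first being more likely:

- The chitin may simply hold fewer molecules. Saturation only means that its sites are full, and the binding domain and catcher probably take up extra surface. NHS agarose can carry enough extra inhibitor to bind more amylase, even with some facing the wrong way. The fix is more beads.
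- The assembly may be packed too tightly, or sit in pores that amylase can't enter. Lighter loading or a longer linker can relieve crowding, while small pores call for another support.

To distinguish them, estimate the moles of assembly bound from what was added and left over, using the whole assembly's mass, and compare that with the amylase captured. Similar numbers mean too little ligand, while a large excess of assembly suggests poor access. Beads loaded to a quarter and a half of saturation will show whether crowding matters.

For term, I'd use a third as much saliva, lengthening the activity assay if necessary, or increase the bed to about 1 ml and scale the washes accordingly. Test with several people's saliva and leave some margin, because amylase levels vary severalfold. If the protocol must stay unchanged, go back to coupling the inhibitor to NHS agarose.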